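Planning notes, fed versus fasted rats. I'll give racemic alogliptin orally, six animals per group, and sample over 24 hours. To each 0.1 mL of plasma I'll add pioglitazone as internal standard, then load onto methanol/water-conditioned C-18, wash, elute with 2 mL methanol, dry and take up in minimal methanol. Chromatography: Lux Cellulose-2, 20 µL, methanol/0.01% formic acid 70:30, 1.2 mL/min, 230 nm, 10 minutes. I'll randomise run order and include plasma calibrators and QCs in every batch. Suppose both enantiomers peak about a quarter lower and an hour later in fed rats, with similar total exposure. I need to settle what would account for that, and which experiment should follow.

C-18 extraction removes salts and most protein, and the chiral column separates what remains, with each enantiomer measured against pioglitazone. Detection at 230 nm is unselective, so could something in fed plasma mimic this result? A component under alogliptin would add signal, whereas the fed peaks are lower. One under pioglitazone would have to add a third to its area to lower the ratios by a quarter, and would pull total exposure down too. Neither readily gives a later peak with preserved exposure for both enantiomers, so I'll take the pattern as real.

Food has slowed absorption without appreciably changing its extent. The likeliest cause is delayed gastric emptying, which holds both enantiomers back from the small intestine equally. Nothing here calls for a stereoselective mechanism or altered clearance.

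Next I'll compare oral and intraduodenal dosing in fed and fasted rats, sampling closely over the first three hours. If emptying is responsible, bypassing the stomach should largely remove the differences in peak height and timing.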